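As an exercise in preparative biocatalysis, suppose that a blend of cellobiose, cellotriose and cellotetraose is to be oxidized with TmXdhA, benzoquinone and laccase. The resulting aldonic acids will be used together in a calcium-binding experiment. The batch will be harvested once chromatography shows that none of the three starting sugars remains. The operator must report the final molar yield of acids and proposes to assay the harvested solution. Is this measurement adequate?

An endpoint assay is adequate here. Following each compound over time becomes necessary when a mixed reaction is stopped partway, or when the order of consumption is itself the question. In those cases it matters that TmXdhA draws down cellotetraose ahead of the shorter sugars despite nearly equal catalytic efficiencies. This batch, however, is collected only after all three sugars are confirmed gone, and only its yield is wanted. Each sugar gives the same acid whether it reacts early or late.

Record the starting amount of each sugar in moles. At harvest, remove the enzymes, measure the solution volume and determine the three acids in replicate aliquots by calibrated chromatography. Hydrophilic interaction separation with evaporative light scattering detection is suitable, and the same chromatogram documents the absence of starting material. Multiply each concentration by the volume, allowing for dilution and any material withdrawn earlier.

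Divide the total moles of acid by the total moles of sugar supplied, multiply by 100, and report that figure as the percentage yield.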